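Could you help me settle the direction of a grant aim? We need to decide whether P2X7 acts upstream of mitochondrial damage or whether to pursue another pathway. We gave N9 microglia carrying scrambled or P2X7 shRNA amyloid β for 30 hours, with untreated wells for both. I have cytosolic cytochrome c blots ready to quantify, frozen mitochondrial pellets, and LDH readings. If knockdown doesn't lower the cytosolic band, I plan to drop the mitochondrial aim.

Please base that decision on the frozen pellets. P2X7 appears to promote loading of released cytochrome c into shed microvesicles. Your scrambled cells could release more, export more, and end up with an equal or weaker cytosolic band.

1. Blot the pellets first. Normalize cytochrome c to COX IV, after confirming that treatment does not alter it, to obtain m.
2. Compute L = 100 × (1 − m_treated/m_untreated) separately for each line.
3. Estimate L(scrambled) − L(knockdown), with a confidence interval from independent experiments. A clearly positive difference supports an upstream role.
4. Repeat with the medium saved, whatever LDH showed. Recover floating cells at 800 × g for 10 minutes at 4°C and pool them with the attached cells. Pellet vesicles at 10,000 × g for about 30 minutes.
5. Compare cytochrome c in mitochondria, cytosol and vesicles at equal cell equivalents. If some is unaccounted for, assay the supernatant and write "net depletion" in the proposal, since synthesis or degradation may have changed.

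Export rests on limited, semiquantitative evidence, so confirm it in your own vesicles before claiming it.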